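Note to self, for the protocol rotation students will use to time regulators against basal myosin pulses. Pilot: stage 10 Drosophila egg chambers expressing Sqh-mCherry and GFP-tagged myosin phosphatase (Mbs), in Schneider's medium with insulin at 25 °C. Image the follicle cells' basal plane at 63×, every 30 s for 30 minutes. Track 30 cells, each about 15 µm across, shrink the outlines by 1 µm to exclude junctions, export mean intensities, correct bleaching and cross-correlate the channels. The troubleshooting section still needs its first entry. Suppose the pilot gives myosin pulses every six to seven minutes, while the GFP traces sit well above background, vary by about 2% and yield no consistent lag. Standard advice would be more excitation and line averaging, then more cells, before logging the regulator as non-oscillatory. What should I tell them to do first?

More light would help if those traces were short of photons, but each point averages a patch about 13 µm across, well above background, so shot noise is probably already small. Timing looks adequate too, with about thirteen frames per pulse and four or five pulses per movie. A lag shorter than one frame would give a consistent peak near zero, and slow bleaching should not erase a six-minute rhythm. Clear myosin pulses also argue against sick chambers or a lost focal plane.

That leaves what the mean measures. It works for myosin because assembly on the basal fibres raises the total signal in the optical section. Mbs need not behave that way. If it moves between fibres and nearby cytoplasm within the same section and outline, local gains and losses cancel. A large diffuse pool would also dilute any real recruitment. If, for illustration, a tenth of the signal were on fibres and varied by 20%, you would see just 2%. Bright, nearly flat traces therefore fit either a constant regulator or a strong local oscillation. More cells cannot restore a signal that cancels within each cell, and more excitation risks damaging the pulses.

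I'm confident that the cell means cannot distinguish these readings, though Mbs may still prove steady. Tell them first to reanalyse the existing movies within each cell. They should define the fibre region from time-averaged Sqh-mCherry, hold it fixed relative to the tracked cell, and cross-correlate the ratio of GFP inside to GFP outside that region with the myosin trace. Because contraction alone can move fluorescence into a mask, have them check any resulting rhythm against the same analysis of cytoplasmic GFP before reporting a lag.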